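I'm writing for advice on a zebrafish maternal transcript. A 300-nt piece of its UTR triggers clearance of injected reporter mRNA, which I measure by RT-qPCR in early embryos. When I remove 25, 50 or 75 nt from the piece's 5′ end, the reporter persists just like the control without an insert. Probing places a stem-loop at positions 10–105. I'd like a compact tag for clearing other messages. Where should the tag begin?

Test tags beginning at 110, 117 and 124 before deciding, and add one lacking the next whole domain. Your current deletions all retain part of the stem-loop. Even if that structure is unnecessary, its leftover arm may disrupt the clearance signal, so consecutive failures cannot show that the deleted bases are needed.

Begin the tag where the shortest reproducibly cleared construct begins, even though longer ones persist. Stop trimming once deeper cuts consistently fail. Evidence on how often activity returns is thin, so if none of these works, retain your original 5′ end.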